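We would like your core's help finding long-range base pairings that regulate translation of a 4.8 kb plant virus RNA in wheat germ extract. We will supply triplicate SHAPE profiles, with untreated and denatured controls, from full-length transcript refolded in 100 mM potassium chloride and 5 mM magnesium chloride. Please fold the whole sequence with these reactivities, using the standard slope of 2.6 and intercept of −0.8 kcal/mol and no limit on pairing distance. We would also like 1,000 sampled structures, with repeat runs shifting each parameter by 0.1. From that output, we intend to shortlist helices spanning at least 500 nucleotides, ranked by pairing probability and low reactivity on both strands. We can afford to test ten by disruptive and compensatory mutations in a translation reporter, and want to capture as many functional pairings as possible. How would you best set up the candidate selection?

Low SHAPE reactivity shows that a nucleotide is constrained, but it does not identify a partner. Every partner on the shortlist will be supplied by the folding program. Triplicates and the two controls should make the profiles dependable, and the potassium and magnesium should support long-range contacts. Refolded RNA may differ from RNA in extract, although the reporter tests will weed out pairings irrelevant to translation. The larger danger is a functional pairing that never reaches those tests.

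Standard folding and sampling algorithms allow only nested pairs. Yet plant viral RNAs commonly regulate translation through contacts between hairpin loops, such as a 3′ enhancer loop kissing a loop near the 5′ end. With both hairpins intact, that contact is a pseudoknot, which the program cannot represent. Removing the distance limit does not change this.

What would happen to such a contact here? The program would probably keep the hairpins and omit the contact, and the loops need not even look protected. A pairing that forms briefly, or needs proteins from the extract, may be open in most refolded molecules. That applies equally to nested helices. With the requested parameters, the pairing term is 2.6 × ln(reactivity + 1) − 0.8, which becomes a penalty above a reactivity of about 0.36. A functional helix could thus be suppressed during folding and demoted again during ranking, and shifts of 0.1 would barely alter that. How many are affected in this virus is unknown.

The core should therefore fold and sample the full sequence both with and without SHAPE, then sort the long-range helices into shared, SHAPE-only and thermodynamics-only classes. Each class should be ranked separately by pairing probability, with no candidate demoted for a reactive strand or a competing local partner. Since both folds exclude pseudoknots, a direct search for conserved complementarity between distant loops should supply a fourth list. The split is a judgement, but a reasonable one is three tests for shared helices, two for SHAPE-only, three for thermodynamics-only and two for loop contacts.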